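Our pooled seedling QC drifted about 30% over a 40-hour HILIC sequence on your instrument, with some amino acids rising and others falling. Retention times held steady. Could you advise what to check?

With steady retention and drift in both directions, my first suspect is compound-specific changes in ionisation as the source fouls or matrix builds up on the column. Changes in the QC vial come next. I'd check in this order:

1. Plot QC areas against injection order. If labelled internal standards track their analytes and the ratios stay flat, the drift is instrumental and those ratios are usable.
2. Inject a freshly thawed QC aliquot beside the old vial and a neat standard. If the fresh QC matches the original injections, the vial changed. If both remain shifted, ask us to clean the source and wash the column, then retest.
3. Look at which compounds moved. Falling Gln with rising pyroglutamate, or Met with its sulfoxide, suggests degradation. Evaporation raises most compounds, while precipitation lowers the most polar ones. Use separate QC vials at 4 °C.
4. See whether the drift was mostly in the first few injections. If so, start with about ten conditioning QCs.

Smooth drift can often be corrected per compound by QC-based LOESS, provided samples were randomised and QCs ran throughout. Aim for under 15 to 20% RSD in QCs withheld from the fit, and rerun compounds that fail.

For the next sequence, I'd add a labelled amino acid mix, dilute the extracts further and keep batches under 24 hours.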